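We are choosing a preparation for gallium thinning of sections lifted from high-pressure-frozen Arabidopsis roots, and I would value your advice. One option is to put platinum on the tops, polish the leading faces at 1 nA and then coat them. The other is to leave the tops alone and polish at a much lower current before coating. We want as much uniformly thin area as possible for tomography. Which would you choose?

I would choose the first. Although a lower current sounds safer, it leaves too many milling streaks, or curtains, on root sections with bare tops. The three-stage preparation as a whole produces a gap-free protective layer and very little curtaining. Labs don't all see the same result, so make your first grid a test:

1. Attach about six sections from a single block, each roughly 5 µm thick, to silver-coated support film.
2. Polish three with the grid perpendicular to the beam, using a 30 kV, 1 nA cleaning cross-section with a z-depth of 4 µm.
3. Cap all six with organometallic platinum for 20 seconds, keeping the injector perpendicular to the grid.
4. Give the other three the same polish.
5. Coat every face for 60 seconds at the 10° milling angle, and thin them alike.
6. Have a colleague who doesn't know the groups rate gaps and curtains by cryo-TEM.

Equal curtaining should send you to the face coat, contamination and specimen. Two smooth groups mean either order will do. If the three capped first look better, make that your protocol.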